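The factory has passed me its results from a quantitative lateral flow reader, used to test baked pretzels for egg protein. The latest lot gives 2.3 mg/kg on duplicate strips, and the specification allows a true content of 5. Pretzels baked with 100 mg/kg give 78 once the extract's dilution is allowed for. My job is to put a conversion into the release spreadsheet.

I should build the conversion from pretzels with egg added before baking, at zero and about 2.5, 5, 10 and 25 mg/kg of finished product, interpolating between their readings. Strips, like ELISA plates, depend on extracting recognisable protein, and recovery from baked food can halve between high and trace levels despite matching duplicates. Dividing by 0.78 could therefore pass a failing lot. This one fails below 46% recovery (2.3/5), so it waits. I cannot assume the size of the decline for these strips, and the new bakes will measure it.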